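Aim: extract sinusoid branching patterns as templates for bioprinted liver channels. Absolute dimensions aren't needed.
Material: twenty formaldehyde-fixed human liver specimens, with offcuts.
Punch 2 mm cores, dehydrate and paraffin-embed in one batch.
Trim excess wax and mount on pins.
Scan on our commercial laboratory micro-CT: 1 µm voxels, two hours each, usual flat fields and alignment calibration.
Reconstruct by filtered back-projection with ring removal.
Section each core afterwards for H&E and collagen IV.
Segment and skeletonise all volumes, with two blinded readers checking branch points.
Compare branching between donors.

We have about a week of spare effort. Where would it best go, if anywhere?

Shrinkage in paraffin is tolerable when you want branching patterns without absolute dimensions, and 1 µm voxels should put several samples across an open sinusoid. Your calibration and ring removal address the usual scanner artefacts. All of that helps only if the lumen looks different from the tissue beside it.

Routine laboratory micro-CT earned its reputation on things like bone, where mineral absorbs far more strongly than its surroundings, and on vessels filled with contrast agent. In your cores, wax will fill the sinusoids and permeate the unstained hepatocyte plates. Both are made of light elements, so the attenuation difference is small, and a laboratory source delivers few photons per micron-sized voxel. Unstained wax blocks can be imaged with suitable phase contrast, but results differ between laboratories, and your protocol doesn't establish that this scanner provides enough in two hours. The risk is that you see the core outline and larger vessels while noise breaks or invents sinusoidal connections.

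Blinded readers cannot recover missing contrast, and could agree on the same false junction. Histology would reveal the problem, but only after the cores had been scanned and cut. Embedding everything in one batch also commits you early, since the straightforward remedy, a heavy-element stain, is best applied before the wax. The offcuts let you make that choice cheaply.

I would spend the week on a pilot before embedding the twenty. Take paired 2 mm cores from a few offcuts, process one of each pair as planned, and stain the other with phosphotungstic acid for several days first. Scan at your intended settings, run the segmentation, and compare the lumens and junctions with a short run of matching serial sections, including the core centre, where stain arrives last.

If the unstained cores reproduce the connections, proceed unchanged. If only the stained ones do, stain all twenty before embedding. If neither does, hold the batch, and move to phase-contrast imaging if the sections show open sinusoids, or to better-preserved tissue if they are collapsed.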